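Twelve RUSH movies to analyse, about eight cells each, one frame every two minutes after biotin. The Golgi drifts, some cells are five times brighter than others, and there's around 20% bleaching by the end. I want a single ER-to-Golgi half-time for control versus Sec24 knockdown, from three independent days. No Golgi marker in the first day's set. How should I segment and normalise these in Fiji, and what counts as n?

I'd measure the Golgi fraction of each cell's fluorescence, which cancels both brightness differences and uniform bleaching. Subtract background, outline each cell and divide Golgi integrated intensity by whole-cell intensity at every frame. Exclude saturated cells and compare similar expression ranges.

Correct stage drift with Correct 3D Drift. For all three days, draw a generous, fixed-size Golgi ROI from the cargo's peak frame, repositioning it as needed, and validate this against the marker on days two and three.

Scale each trace from baseline (0) to peak (1) and interpolate the time to 0.5. Report cells that never peak separately, since silently dropping them hides the knockdown effect.

Your n is three days. Take each day's median per condition, compare with a paired t-test, and plot those pairs over the individual cells.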